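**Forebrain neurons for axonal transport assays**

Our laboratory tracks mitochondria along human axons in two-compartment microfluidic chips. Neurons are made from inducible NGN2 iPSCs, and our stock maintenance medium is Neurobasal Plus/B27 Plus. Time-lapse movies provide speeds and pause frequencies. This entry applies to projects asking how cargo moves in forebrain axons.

Keep Plus medium out of both compartments until seven days after loading. Using it from the start promotes posterior identity, which healthy-looking axons will not reveal.

1. Give iPSCs 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, the first in E6 and the rest in N2B27. Forebrain patterning works best when it precedes induction.
2. Wash and apply 2 µg/mL doxycycline for two days to drive neuronal conversion.
3. Load in standard Neurobasal with vitamin A-free B27, because even patterned cells remain open to regional cues. Include maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Renew 70% after two days.
4. Five days after loading, suppress dividing cells with one hour of 1 µg/mL mitomycin C. Exchange completely into retinoid-free medium with 100 nM RO4929097.
5. Begin Plus at one week, when it has little influence on identity.
6. At two weeks, look for FOXG1 and TBR1 with minimal HOXA1 and PRPH. The schedule is not established for chips, so initially include devices given Plus from loading and devices never given it.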